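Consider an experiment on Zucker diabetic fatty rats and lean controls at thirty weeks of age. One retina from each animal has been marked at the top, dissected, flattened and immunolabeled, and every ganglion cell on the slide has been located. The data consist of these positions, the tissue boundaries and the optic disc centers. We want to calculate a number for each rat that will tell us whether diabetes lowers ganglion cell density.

Start with an intact retina of area A and mean density D, holding DA cells. Dissection removes a fraction f of the area, with local density d. The slide then holds A(D − fd) cells on an area A(1 − f), so

measured density = (D − fd) / (1 − f).

Subtracting D leaves an error of f(D − d) / (1 − f). The lost tissue is peripheral, so d is below D and the error is positive. Meanwhile, the count falls by the fraction fd/D. If f were 0.2 and d were D/4, density would rise about 19% and the count would fall 5%, without any cell dying or being miscounted.

Because f varies and may be larger in diabetic eyes, these errors need not cancel between groups. To eliminate f, we need a region from which no mount has lost anything. Orient all retinas, close their relief cuts computationally, superimpose their discs, and call the intersection of their masks R. The number for each rat is then

density in R = cells in R / area of R.

Trimming outside R changes neither numerator nor denominator. For the same reason, this number cannot reveal disease outside R.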